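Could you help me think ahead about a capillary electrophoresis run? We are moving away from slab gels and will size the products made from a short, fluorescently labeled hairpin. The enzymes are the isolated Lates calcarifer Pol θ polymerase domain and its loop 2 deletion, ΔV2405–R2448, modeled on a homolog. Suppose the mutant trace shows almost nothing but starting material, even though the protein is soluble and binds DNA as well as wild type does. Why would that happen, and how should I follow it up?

Most people would first try a different DNA substrate, but the mutant would still lack both the loop body and a primer contact, so that cannot locate the fault. Normal binding doesn't locate it either.

This deletion impairs hairpin extension because it removes R2448 at the loop's boundary. The body is dispensable for the reaction, however you detect the products. Why the arginine matters is less certain. It may align the primer, or its removal could strain the hinge.

Prepare ΔV2405–M2447, which puts back only that residue, and ΔP2402–P2441, which removes the interior and spares the hinges. Run both beside your mutant and wild type at 0.5–500 nM enzyme, with 1 μM hairpin bearing a poly-dT template, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C. Compare the fraction of signal in extended peaks at each concentration. Expect roughly wild-type activity from both new proteins. For confirmation, R2448A lowers synthesis substantially with the loop intact.

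Once the add-back restores the product peaks, report a boundary defect in hairpin extension.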